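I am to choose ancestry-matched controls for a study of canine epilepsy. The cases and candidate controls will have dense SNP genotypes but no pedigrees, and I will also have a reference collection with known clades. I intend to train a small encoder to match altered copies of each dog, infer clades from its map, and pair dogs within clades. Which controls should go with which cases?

Wrong clades mean wrong controls. Masking alone, however heavy, gives roughly quadruple the clade error of allele flipping. I'll therefore flip calls (homozygote to heterozygote, heterozygote to either homozygote equally), then mask, drawing each copy's two rates uniformly from near zero to 0.99.

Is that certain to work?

No. The gain concerns clade assignment, and my encoder may differ. I'll compare masking, flipping and both across seeds, classifying held-out reference dogs by three nearest training neighbors. If flipping's lead exceeds seed noise, I'll match controls using it. Otherwise, I'll use the best performer.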